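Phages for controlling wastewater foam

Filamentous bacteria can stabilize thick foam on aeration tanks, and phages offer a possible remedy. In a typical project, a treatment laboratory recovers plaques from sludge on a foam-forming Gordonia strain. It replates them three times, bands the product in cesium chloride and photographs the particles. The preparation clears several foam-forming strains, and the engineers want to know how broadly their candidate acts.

The customary approach credits every cleared strain to one phage once the particles look uniform, but none of these preparations counts genomes. Distinct phages can share a shape and density, and can even recur together in individual plaques. An apparently versatile candidate could therefore be two narrower ones. The evidence for such persistence is limited and establishes neither its frequency nor its mechanism.

Describe activity as a property of the stock until its composition is known. Extract DNA from nuclease-treated particles of the tested batch, sequence deeply and assemble all clean reads de novo. Examine every viral contig and the unmapped reads. Separate complete genomes, each encoding a terminase, portal and capsid, indicate separate phages. A single genome explaining essentially all viral reads makes mixture tests unnecessary.

Where several emerge, use PCR specific to each on fresh single-plaque lysates, and on uninfected host to check for prophages. Propagate and resequence lysates with one marker, and report persistently paired markers as co-occurring phages. Finally, verify multiplication on each cleared strain by titration. In a mixture, genome-specific quantitative PCR shows which member has risen above the inoculum.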